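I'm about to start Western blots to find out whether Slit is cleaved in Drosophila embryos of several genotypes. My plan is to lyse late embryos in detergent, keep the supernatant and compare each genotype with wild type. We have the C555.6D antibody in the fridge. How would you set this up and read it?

Get anti-Slit-N as well. Your antibody sees the C-terminal end, and some embryo lysates hardly ever show that fragment while plainly showing Slit-N. With yours alone, you could mistake cleaved Slit for uncleaved.

Start with wild type, since other labs' results conflict and you need to know your own baseline. Use anti-Slit-N at 1:50,000 and C555.6D at 1:100, and look for Slit-C around both 40 and 80 kDa. Verify the larger band with amontillado mutants, where it should be nearly gone. If you get no fragment with either antibody, run a positive control.

If you get only Slit-N, blot the pellet after hot-SDS extraction, plus medium from dissociated embryos. Keep collecting whichever contains Slit-C. When both are blank, collagenase treatment of the dissociated cells is worth a try. Include an untreated sample, and distrust the band if the enzyme also makes it from soluble full-length Slit.

For your genotype comparison, call cleavage present wherever Slit-N appears, and leave percentages cleaved out of the table.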